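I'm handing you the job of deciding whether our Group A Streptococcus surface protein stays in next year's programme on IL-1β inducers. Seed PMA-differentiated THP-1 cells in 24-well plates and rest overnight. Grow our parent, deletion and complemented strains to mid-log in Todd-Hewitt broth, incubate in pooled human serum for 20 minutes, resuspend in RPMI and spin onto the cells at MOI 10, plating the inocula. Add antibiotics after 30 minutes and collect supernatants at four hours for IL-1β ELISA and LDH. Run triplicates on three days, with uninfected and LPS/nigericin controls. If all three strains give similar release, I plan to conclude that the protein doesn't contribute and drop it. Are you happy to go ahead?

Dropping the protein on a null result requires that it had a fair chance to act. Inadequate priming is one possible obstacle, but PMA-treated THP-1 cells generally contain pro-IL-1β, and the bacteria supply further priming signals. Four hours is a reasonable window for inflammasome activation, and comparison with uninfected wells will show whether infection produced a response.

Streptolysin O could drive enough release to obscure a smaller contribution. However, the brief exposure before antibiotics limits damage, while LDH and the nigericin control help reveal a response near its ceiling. Dose is harder to settle. Plating confirms how many bacteria were added, but how many does each macrophage take in? The strains differ in a surface protein and are then opsonized, and the streptococcal surface strongly influences phagocytosis. If deletion increases ingestion, and internal bacteria drive IL-1β, the extra load could offset weaker induction by each bacterium. Complementation would reverse both effects together, so all three strains could match with tight replicates even though the protein contributes. Extracellular bacteria can also trigger release, so an uptake difference alone would not prove this explanation.

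Go ahead, but add intracellular counts for every strain, with and without serum. After the 30-minute infection, allow about an hour for antibiotics to kill external bacteria, then wash, lyse and plate parallel wells. If loads differ, repeat with inocula adjusted to match them. Drop the protein only if release remains similar at comparable loads; until then, its contribution is unresolved.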